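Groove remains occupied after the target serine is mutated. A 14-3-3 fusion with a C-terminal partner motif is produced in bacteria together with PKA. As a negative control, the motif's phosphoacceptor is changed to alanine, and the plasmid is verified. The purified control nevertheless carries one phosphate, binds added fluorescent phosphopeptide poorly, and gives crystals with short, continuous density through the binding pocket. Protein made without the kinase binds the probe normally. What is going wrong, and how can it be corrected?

Most likely PKA is phosphorylating another serine or threonine in the fused tail, and that site is filling the groove. Tethering makes even a poor motif an effective competitor, and the normal binding without kinase argues against misfolding or occupation by the unphosphorylated tail.

The candidates, in the order I'd check them, are these.

1. The linker or a cloning junction may contain an accidental site. Translate the whole construct and look for serine or threonine two or three residues from arginine or lysine, on either side. PKA prefers these upstream, but a serine just before the motif's arginines resembles a normal site read backwards and may bind in reverse. That is less well established, so test it by mutation. Replace the candidate with alanine or glycine, or use a linker with no phosphoacceptors.
2. The partner segment may have a second site, often beside the intended one and using the same basic residues. Mutate it or trim the segment, leaving those basic residues intact because they may contribute to genuine binding.
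3. Any retained 14-3-3 tail or tag may be modified, in which case remove it. PKA can also phosphorylate the dimer interface of some isoforms, at Ser58 in zeta, but that alone wouldn't explain the groove density.

The quickest way to distinguish them is LC-MS/MS of the control you already have. Include a second protease, since trypsin can cut basic motifs into fragments too small to detect. If the density connects to a subunit's conserved C-terminal tryptophan, count the residues from there to the phosphate, trying both directions through the groove. A path too short to reach the motif points to the linker. Meanwhile, treat an aliquot with lambda phosphatase and manganese, remove the enzyme, and retest. Loss of 80 Da with restored probe binding confirms that the phosphate is responsible, although a bound site is protected and may need overnight digestion. If mapping is ambiguous, mutate the candidates individually.

Make the correction in both the control and the real construct. After co-expression, the new control should have no phosphate in its tail and bind probe like the kinase-free protein, while the real construct should carry one more phosphate and be blocked. Recheck any structure from the original design, since it may contain the wrong segment or a mixture.

If stray phosphorylation persists, use unfused 14-3-3 with synthetic phosphopeptide, or encode phosphoserine genetically and omit PKA.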